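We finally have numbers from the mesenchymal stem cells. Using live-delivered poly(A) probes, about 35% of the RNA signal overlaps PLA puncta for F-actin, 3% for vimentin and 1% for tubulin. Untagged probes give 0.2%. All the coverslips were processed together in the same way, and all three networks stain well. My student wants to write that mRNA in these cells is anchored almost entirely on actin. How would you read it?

I'd read it as good evidence that a substantial share of poly(A) RNA lies near F-actin, but "anchored almost entirely" goes too far. About 65% of the signal has no actin punctum, which could mean unbound RNA or missed detection, and PLA only shows proximity within roughly 40 nm.

Actin may well dominate, but I'd check three things before trusting the ratio:

- One fixation rarely suits all three networks. If you used formaldehyde, as phalloidin requires, you may be undercounting vimentin contacts even though the filaments stain well. The same may hold for tubulin, though that's less certain. Keep formaldehyde for actin, and repeat those two with methanol for 10 minutes then acetone for 2, both at −20°C, alongside your current method. Include untagged probes and check RNA retention. A rise in specific PLA signal would implicate the processing.
- Actin is abundant in these cells, so some proximity will be chance. Untagged probes don't control for that, so add a tagged scrambled probe.
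- Detection reagents differ in efficiency, so even with suitable fixation the percentages aren't absolute shares of the RNA. Titrate each and try second antibodies for vimentin and tubulin.

To test anchoring, give about 1 µM latrunculin A for 30 minutes and see whether RNA becomes more mobile or more readily extracted with detergent. Losing puncta alone proves little, since you've removed the PLA target.

For now, your student could name the fixative and write: "Under these conditions, about 35% of poly(A) signal overlapped F-actin PLA puncta, compared with 3% for vimentin and 1% for tubulin."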